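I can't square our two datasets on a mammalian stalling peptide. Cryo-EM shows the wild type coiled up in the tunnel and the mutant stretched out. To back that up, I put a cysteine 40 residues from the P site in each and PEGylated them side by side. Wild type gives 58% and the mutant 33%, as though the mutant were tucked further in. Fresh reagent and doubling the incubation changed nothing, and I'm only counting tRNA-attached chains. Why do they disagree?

They probably don't disagree. At 40 residues your cysteine is likely at or beyond the exit in both constructs, where labelling plateaus at a construct-specific level. An extended chain can plateau lower than a compact one, possibly through shielding by folding outside the tunnel, though that needs checking for your peptide.

To test compaction itself, try cysteines at 20, 25, 30, 35, 40 and 45, avoiding essential residues, and go further if labelling hasn't levelled off. Find where each construct falls to half its own plateau. Wild type should become accessible further along.

The mutant's cysteine could also be oxidised, or masked by the ribosome surface or a factor such as NAC. Label both after RNase and SDS treatment, with and without prior reduction, removing the reductant first. If the mutant stays low until reduced, it's oxidation, so keep complexes reduced until labelling. If denaturation alone equalises them, suspect masking and try a 500 mM potassium acetate wash. Also toeprint the mutant, since it may stall elsewhere.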